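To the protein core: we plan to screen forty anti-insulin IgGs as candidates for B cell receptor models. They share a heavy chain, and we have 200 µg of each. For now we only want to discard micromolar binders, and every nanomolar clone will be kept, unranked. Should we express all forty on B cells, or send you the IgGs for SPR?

You would be measuring one format to make decisions about another, which can mislead when the decision turns on a small difference. Anti-insulin clones a few fold apart as IgG can trade places as membrane receptors, for reasons still unknown. However, you are keeping all the nanomolar clones, so their order cannot affect your decision. You need only separate classes that lie orders of magnitude apart, and SPR against human insulin is reasonable for that coarse sorting, though a micromolar value against mouse insulin alone would not rule out a useful receptor.

Send us the IgGs, as there is no need for forty transductions. We will run our standard insulin concentration series with a reference surface and buffer blanks, and return a list divided into nanomolar clones and weak binders.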